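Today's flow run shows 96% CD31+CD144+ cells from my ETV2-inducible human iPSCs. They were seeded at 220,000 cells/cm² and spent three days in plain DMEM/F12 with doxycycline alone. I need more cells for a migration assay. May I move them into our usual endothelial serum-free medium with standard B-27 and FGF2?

Such high purity typically comes from inducing a nearly confluent layer in unsupplemented medium, at some cost in cell number. The insulin in B-27 would be a concern during those three days, when insulin lowers purity and media such as LaSR can leave most cells unconverted. Your cells have already converted, so go ahead.

Replate at about 30,000 cells/cm² on collagen IV, using your medium with 2% B-27 and 20 ng/mL FGF2. Experience with these media differs among laboratories, so repeat the stain in two days to confirm that purity holds.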